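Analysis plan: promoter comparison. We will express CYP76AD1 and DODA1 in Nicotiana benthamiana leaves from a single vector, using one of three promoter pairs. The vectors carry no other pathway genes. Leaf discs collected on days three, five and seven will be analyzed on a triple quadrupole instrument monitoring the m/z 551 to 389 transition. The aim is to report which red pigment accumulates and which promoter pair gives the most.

The primary analyte will provisionally be gomphrenin I, the 6-O-glucoside of betanidin. Our vectors leave sugar attachment to the plant, which probably favors position 6 over the position 5 required for betanin. Support for this expectation is limited, and the host enzyme is unknown, so identity will be settled before promoters are ranked.

The transition alone cannot do this, because gomphrenin I, betanin and isobetanin all produce it. They also all absorb near 538 nm.

We will run gomphrenin I and betanin standards on C18, starting with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes and adjusting until they resolve. Beetroot extract will locate isobetanin. Acquisition will span all three peaks, since a window set around betanin could miss the main product.

Retention matches will be confirmed by adding each standard to a separate aliquot and requiring enlargement without splitting. Each isomer will then be integrated separately. Controls will be uninfiltrated leaves and leaves also given a 5-O-glucosyltransferase, which should yield betanin with essentially no gomphrenin I.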